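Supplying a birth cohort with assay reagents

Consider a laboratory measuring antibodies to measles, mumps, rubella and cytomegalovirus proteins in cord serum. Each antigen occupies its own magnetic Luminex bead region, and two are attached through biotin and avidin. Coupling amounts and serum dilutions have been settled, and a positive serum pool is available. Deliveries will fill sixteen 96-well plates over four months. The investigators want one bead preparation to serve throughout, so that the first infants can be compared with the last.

The customary choice is to refrigerate the batch like uncoupled beads, but this overlooks the shelf life of the protein. A robust antigen may last two months at 4°C, while less stable ones, particularly those held by biotin and avidin, drift within weeks. Because some signals climb as others decline, scaling the whole plate cannot restore them.

Coupled beads withstand a single freeze and thaw, so the batch should be frozen in single-run portions on the day it is made.

1. Once coupling, antigen loading and blocking are complete, suspend each region in PBS (pH 7.4) containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Count the beads. Allow 500 per region per well, with the aim of reading at least 30. With 25% excess, one plate takes 96 × 500 × 1.25 = 60,000. Twenty tubes per region would cover this cohort, the initial check and spares.
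3. Transfer the tubes immediately to −80°C, shielded from light, retaining one per region at 4°C.
4. After 24 hours, test a thawed set against the retained set with triplicate dilutions of serum positive for all four antigens. The curves should coincide, and the coefficient of variation between conditions (100 × standard deviation / mean) should generally be under 10%, much as between replicates. An antigen that fails must be coupled fresh in smaller lots.
5. For each run, thaw one tube per region, resuspend and combine. Do not refreeze the remainder, since further cycles are untested.
6. Put freshly thawed control serum on every plate and plot each antigen within its linear range. Investigate movement in either direction, and run any replacement batch alongside the current one.

The working limits of six months frozen or one month refrigerated rest on one laboratory's experience. Steps 4 and 6 establish whether they suit a particular panel.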